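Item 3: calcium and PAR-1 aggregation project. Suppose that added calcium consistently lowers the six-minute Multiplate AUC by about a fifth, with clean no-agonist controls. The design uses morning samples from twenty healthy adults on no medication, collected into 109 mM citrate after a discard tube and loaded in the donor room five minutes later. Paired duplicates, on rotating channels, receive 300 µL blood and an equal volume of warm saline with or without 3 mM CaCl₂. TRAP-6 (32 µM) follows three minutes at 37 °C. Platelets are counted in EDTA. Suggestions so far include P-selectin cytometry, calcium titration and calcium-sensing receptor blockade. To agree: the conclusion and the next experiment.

Mixing equal volumes adds 1.5 mM calcium to a cuvette that still contains roughly 5 mM citrate. Most of the addition will be chelated, so the comparison is between two subphysiological levels of ionised calcium. Clotting after recalcification could distort impedance, but the excess citrate and clean no-agonist controls argue against it. Channel rotation deals with channel bias, the discard tube limits tissue factor contamination, and pairing holds platelet count, dilution and donor constant.

Pairing does not deal with the age of the blood. Loading at five minutes means that TRAP-6 arrives about eight minutes after venepuncture, whereas Multiplate samples normally rest for about thirty minutes. Platelet responsiveness can be unsettled soon after collection, while the cells recover from the draw and adjust to abrupt chelation. Both arms share that history, but they need not respond to it equally, because one has some calcium restored during the adjustment. Calcium could, for example, prolong a transient refractory state. Such an effect would reproduce across twenty donors handled identically, and the no-agonist controls would miss it because they test only spontaneous aggregation.

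This is a risk, and the reduction may well survive resting. However, cytometry, titration and receptor blockade would all inherit the same timing, and could spend weeks characterising a feature of freshly drawn blood. The supportable conclusion for now is that partial recalcification lowers TRAP-6 AUC by about a fifth in citrated blood loaded five minutes after collection. That does not yet establish that calcium generally inhibits PAR-1 aggregation.

The next experiment should repeat the paired comparison in about six donors, using separate tubes from one draw loaded at five, thirty and sixty minutes and held at room temperature meanwhile. If the reduction persists, adopt the thirty-minute rest and proceed to calcium titration. If it appears at five minutes and then fades, report it as dependent on collection timing and drop the receptor work.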